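A marker earns the name "specific" from a finite survey, and may be shared by cells that the survey missed. The genetic driver Atoh1-CreERT2 labels touch-sensing Merkel cells in mouse skin. In the mouth it can label mainly other cells, whose responses to pressure are then misattributed. Staining for keratin 8, an independent identifier, exposes the difference.

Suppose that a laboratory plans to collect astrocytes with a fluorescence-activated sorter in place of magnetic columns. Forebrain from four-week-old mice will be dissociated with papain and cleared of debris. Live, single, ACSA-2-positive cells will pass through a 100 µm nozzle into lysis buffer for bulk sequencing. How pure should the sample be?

The instrument is precise, but identity still rests on one signal. ACSA-2 corresponds to the driver, and any other stained cells to the mislabelled cells of the mouth. They would be scored as successes on reanalysis, so purity would be overstated and their RNA called astrocytic.

With magnetic selection, this tissue can yield about 60% astrocytes and one-third O4-positive oligodendroglia, probably because some express the antigen. Anti-O4 depletion before ACSA-2 labelling improves this to approximately 85% and 6%, on limited evidence. A sorter can distinguish dim from bright cells, so the same contamination should be suspected but cannot be assumed. Add an O4 antibody to a pilot, as the independent identifier, and inspect the ACSA-2 gate. If O4-positive cells are common there, gate them out or remove them first with anti-O4 beads, then check the collected cells for O4.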